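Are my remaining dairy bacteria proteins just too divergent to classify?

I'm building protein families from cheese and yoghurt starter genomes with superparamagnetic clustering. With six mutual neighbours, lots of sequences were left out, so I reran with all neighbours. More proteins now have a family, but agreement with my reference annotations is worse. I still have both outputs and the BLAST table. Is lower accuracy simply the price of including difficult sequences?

You can't tell from the totals. Raising K also gives established clusters more edges, which probably blurs their boundaries. Those proteins can account for most of the added errors while the newcomers are mostly correct.

Divide your proteins into those clustered in both runs, those gained and those lost, and calculate:

Error change = change among shared + errors among gained − former errors among lost.

There is little evidence on how this split varies between datasets, so yours is worth measuring. To gain coverage without disturbing good assignments, do the following.

1. Drop pairs with E-values above 0.1 and convert the rest using d = −1/log10(E).
2. Run K=2 from near zero temperature until all clusters melt. Use 20 spin states, steps of 0.01 and 200 iterations per step, continuing from the previous configuration. Link neighbours with spin correlation above 0.5, and check that finer steps change little.
3. Collect the leaves at whatever temperatures they appear. A leaf melts without splitting into two or more subclusters of a minimum size, say three.
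4. Freeze those assignments, which is what protects them. Replace each leaf with its member having the smallest summed distance to the others.
5. Cluster the representatives plus all unassigned proteins at K=6. Repeat at 20, 64 and all neighbours, scoring each representative by its earliest assignment.

After each round, take clusters with at least four annotated members and give each the annotation shared by at least half of them. Count true positive, false positive and false negative labels, then compare coverage and error, (FP+FN)/(TP+FN), with fixed-K runs. Report sensitivity with and without unclustered proteins as misses. Stop once the additions are too inaccurate for your needs.

With whole bacterial genomes, you may gain several percent in coverage without beating the accuracy of K=6. Any mistake frozen early will also remain.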